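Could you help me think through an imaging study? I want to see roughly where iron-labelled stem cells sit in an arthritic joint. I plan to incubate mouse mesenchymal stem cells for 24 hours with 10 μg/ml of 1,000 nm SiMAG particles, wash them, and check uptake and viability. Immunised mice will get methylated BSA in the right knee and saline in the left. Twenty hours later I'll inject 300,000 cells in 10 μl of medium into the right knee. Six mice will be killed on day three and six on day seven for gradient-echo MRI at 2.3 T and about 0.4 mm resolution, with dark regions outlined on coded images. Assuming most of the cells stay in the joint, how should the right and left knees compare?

Iron oxide distorts the local magnetic field and dephases nearby water protons, so gradient-echo images show a signal void larger than the labelled cells themselves. At a rough 10 pg of iron per cell, you would inject about 3 μg into a space of a few microlitres, which is ample at 2.3 T.

Only the right knee gets arthritis and cells, so could those darken it without the label? Effusion and swollen synovium generally look intermediate or bright, and cells without iron give essentially no contrast. A small needle bleed could leave a dark speck, but its effect would be far weaker than micrograms of superparamagnetic iron. Normally dark bone and ligaments appear on both sides.

The right knees should therefore show clear additional voids in and around the joint cavity and synovial lining on both days, while the left knees show only normal anatomy. Little fading is likely by day seven if the cells stay. At 0.4 mm resolution, the outlines will exaggerate the volume occupied but give you the rough location you want.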